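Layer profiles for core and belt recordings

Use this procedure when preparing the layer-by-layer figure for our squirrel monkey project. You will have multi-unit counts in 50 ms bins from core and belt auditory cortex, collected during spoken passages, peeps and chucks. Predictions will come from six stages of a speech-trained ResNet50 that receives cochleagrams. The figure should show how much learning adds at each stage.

1. Construct the control from the architecture's default initialization. Shuffled trained weights predict these responses less well, much less for calls, and so overstate what learning adds. The penalty is known for this network and preparation, and its wider reach is unsettled.
2. Skip checkpoint loading entirely. Learned biases and normalization statistics must be absent along with the weights.
3. Retain the fixed preprocessing, and generate several seeds in case one is atypical.
4. Fit the same cross-validated, time-lagged ridge regression at every stage of every network, so that scores are comparable.
5. Fit it also to a cochleagram with 211 filters from 50 to 8000 Hz and 87.5% overlap, downsampled to 20 Hz. A weak baseline, such as mel amplitudes without log scaling, flatters any network.
6. If early control layers score far below a regression on the network's input, inspect preprocessing, activations and regularization. They often roughly match it, although a shortfall alone does not prove a fault.
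7. Plot trained minus mean control scores for speech and calls separately, and report the cochleagram score with them.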